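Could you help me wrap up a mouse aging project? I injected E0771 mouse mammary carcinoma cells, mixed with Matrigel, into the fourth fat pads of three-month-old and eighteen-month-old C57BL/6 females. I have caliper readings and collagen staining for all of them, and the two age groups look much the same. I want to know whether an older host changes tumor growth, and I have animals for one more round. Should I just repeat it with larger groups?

Spend that round on both the flank and the fat pad. More fat pad animals would sharpen your answer for that location only. In breast xenografts, strain differences can be visible under the skin yet undetectable in the fat pad, and a stromal gene's effect can be visible only in the fat pad. Neither site is a dependable screen alone. That evidence comes from one human line and does not cover aging, so you need to test whether it applies here.

1. Run a small pilot at both sites to choose dose, timing and group sizes. The xenograft starting point is 2.5 million cells in 100 µL of phosphate-buffered saline, but your mouse line may need far fewer. Use the pilot variance to plan for an age-by-site interaction.
2. Within each age, randomly assign females to subcutaneous flank or fourth fat pad. Give all four groups the same preparation and dose. Leave out Matrigel if the tumors take without it, because supplied matrix might cover up stromal differences.
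3. Include a sensitivity check. NOD versus C57BL/6 Rag1-null mice carrying MDA-MB-231 in the flank will show whether your procedures can pick up a host effect, although they cannot guarantee sensitivity to age.
4. Record length × width²/2 for four weeks, or until humane endpoints. Compare sites around day 21, or earlier if your pilot tumors approach 500 mm³, above which ulceration and necrosis become a concern.
5. Model log volume using age, site, time and all their interactions, with a random effect for mouse. Test age-by-site itself, since significance at just one site does not show that the sites differ. Give old-to-young ratios with confidence intervals for each site, and nest collagen images within tumors.

For now, write that you detected no age effect on fat pad tumor size at this dose and time, with Matrigel present.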